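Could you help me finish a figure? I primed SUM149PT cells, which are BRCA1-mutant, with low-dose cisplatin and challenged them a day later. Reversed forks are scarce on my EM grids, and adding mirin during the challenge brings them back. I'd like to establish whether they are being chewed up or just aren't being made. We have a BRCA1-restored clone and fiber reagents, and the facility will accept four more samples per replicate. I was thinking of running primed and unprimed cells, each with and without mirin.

That layout can't separate your explanations. Priming can increase PRIMPOL repriming, and mirin also acts on that pathway, reducing detectable gaps and possibly diverting forks into reversal. You could get rescue either way.

Spend your four slots on mutant and restored cells, primed or unprimed, all challenged and none given mirin. The restored clone protects its reversed forks, so a decline there indicates that fewer formed. Replicate for a modest effect. Also score daughter-arm gaps, ignoring those at the junction.

Let fibers measure degradation. Give IdU for 20 minutes and CldU with cisplatin for 60, then measure IdU length in two-color tracts. Unprimed mutant cells should lose about 30% on challenge, unless mirin is present.

If primed cells also show mirin-sensitive shortening, report degradation. Full-length tracts, extra gaps and less reversal in the restored clone support reduced formation, although fibers miss short resection. In that case, confirm the gaps with S1 nuclease. PRIMPOL knockdown should then bring degradation back in primed mutant cells, and overexpression should lower reversal in the restored clone.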